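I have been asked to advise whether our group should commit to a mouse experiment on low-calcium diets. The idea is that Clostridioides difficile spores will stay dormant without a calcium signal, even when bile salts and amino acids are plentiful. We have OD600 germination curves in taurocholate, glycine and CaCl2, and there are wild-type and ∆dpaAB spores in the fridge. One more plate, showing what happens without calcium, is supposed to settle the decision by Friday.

I should base the decision on wells with no added calcium, leaving the trace background intact, and test depletion separately. Calcium as the sole co-germinant is half-maximal at about 2–5 mM, but germination also appears to need low-micromolar amounts, probably as a cofactor. Chelation would remove both roles, and I could end up recommending a diet experiment because a dispensable signal looked essential. Chelex might mislead me too, though that is untested.

I will use the ∆dpaAB spores, since wild-type spores release enough calcium to stimulate each other. They go into untreated buffer with 0.2% taurocholate and 50 mM glycine, with or without millimolar CaCl2.

I must be ready for a small response. These spores need roughly fourfold more glycine and lose only about 35% of their OD600 at full germination, so a 10–15% fall in an hour would be reasonable. I will include ∆cspC spores to account for settling and 1% taurocholate with 10 mM glycine as a stronger stimulus. Anything marginal gets checked for pro-SleC cleavage.

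In other wells, I will titrate EGTA from zero to 50 µM, with close spacing between 2 and 10 µM. At the lowest dose that largely blocks germination, probably near 5 µM, I will compare no addition, EGTA, equimolar CaCl2, and both. Inhibition with at least partial rescue supports a trace requirement, provided that calcium alone does not stimulate. If it does, that dose cannot separate the roles.

If the untreated wells germinate without added calcium, the signal is dispensable under these conditions and the premise of the diet experiment is weakened. I still could not call germination calcium-independent. The cofactor role is itself an inference, since no target is known and EGTA binds other metals. These doses come from one strain background in HEPES/NaCl at pH 7.5, so I will rely on our own titration.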